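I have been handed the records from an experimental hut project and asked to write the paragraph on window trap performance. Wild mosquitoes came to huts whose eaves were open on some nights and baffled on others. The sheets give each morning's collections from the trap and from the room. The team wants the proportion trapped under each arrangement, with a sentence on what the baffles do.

A rushed paragraph would credit any higher proportion to mosquitoes being steered into the trap. Yet emptier rooms can add roughly 20 points without one extra capture. I need trap, room and total counts per hut-night first, each as a baffled-to-open ratio with an interval. If trap numbers rise and the total holds, I can suggest diversion. If only room numbers fall, I will say so, with hindered entry as one possible cause. Results elsewhere are mixed, so I must see which pattern our sheets show.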